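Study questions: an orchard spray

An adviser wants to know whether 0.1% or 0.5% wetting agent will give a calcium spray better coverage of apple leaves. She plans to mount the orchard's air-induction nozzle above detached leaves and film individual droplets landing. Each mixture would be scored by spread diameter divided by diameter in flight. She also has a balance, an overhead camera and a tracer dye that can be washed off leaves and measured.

**1. Why could her score pick the wrong mixture?**

Air-induction nozzles can put bubbles into droplets, increasing their diameter without adding liquid. In glyphosate pipetted onto hairy Ageratum conyzoides leaves, raising organosilicone from 0.25% to 0.75% lowers this score while wetting roughly a tenth to a third more area. Bubbles swelling the denominator are the suspected cause. If her spray behaves similarly, she could discard the better mixture.

**2. What should she do?**

She should first film about 20 droplets of each mixture, at the coarsest setting and greatest height she will use, and look for bubbles. Wherever she can establish a droplet's liquid volume V independently, she should compare its imaged diameter with (6V/π)^(1/3). Microlitres give millimetres, so 0.10 µl corresponds to 0.576 mm.

Agreement without bubbles means her score is suitable for describing impact. Disagreement without bubbles calls for checking the image scale and verifying the volume by weighing.

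Bubbles caused only by a bench dispenser would be a reason to try excluding droplets or dispensing differently. Any made by this nozzle belong to the real spray, so she should keep those droplets. She should add the same known dye concentration to both mixtures, spray lightly at fixed height and pressure, and photograph settled footprints after a fixed delay. Washing off and measuring the dye gives the deposited liquid volume. She then divides wetted area by that volume.

**3. A classmate asks, "Can she really count on area, and what if that goes wrong too?"**

It removes the suspect denominator, but it has not been shown to be a complete cure. Bubbly droplets can land as films and burst widely, which could favour the frothier mixture. With the orchard's own nozzle, that is part of real coverage. If bursts make the ranking erratic, she should spray more leaves and treat a persistent overlap as a tie, taking the cheaper rate. Otherwise, she should recommend the mixture that wets more area per microlitre.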